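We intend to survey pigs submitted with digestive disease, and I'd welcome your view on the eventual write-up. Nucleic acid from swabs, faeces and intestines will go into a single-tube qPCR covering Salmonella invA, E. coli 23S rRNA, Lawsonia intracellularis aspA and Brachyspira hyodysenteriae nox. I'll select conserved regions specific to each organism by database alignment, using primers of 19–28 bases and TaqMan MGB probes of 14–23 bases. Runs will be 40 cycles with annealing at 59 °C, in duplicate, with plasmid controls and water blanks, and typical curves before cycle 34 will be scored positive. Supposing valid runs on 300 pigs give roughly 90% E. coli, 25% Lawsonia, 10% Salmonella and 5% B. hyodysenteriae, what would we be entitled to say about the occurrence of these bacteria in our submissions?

Let's follow the DNA from pig to percentage. First it must be in the specimen. Lawsonia lives mainly in ileal mucosa, B. hyodysenteriae in the large intestine, and Salmonella is shed intermittently. A swab can therefore miss an infected animal, and extraction losses, inhibitors or competition from abundant E. coli can hide a weak target. These effects mainly remove low-load positives, making our figures somewhat conservative.

Next, could another organism's DNA produce the signal? It would need to bind two primers in the right orientation and a probe between them, efficiently enough to appear before cycle 34. Short MGB probes discriminate mismatches well, and pooling the oligonucleotides rarely creates that arrangement by chance. Close relatives are the realistic candidates, so our alignments should include other Brachyspira species, which also carry nox. The 23S assay will probably recognise Shigella and perhaps other Escherichia, but these should add little beside the E. coli in pig gut. Cross-reaction is unlikely to change the picture.

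Finally, we turn a curve into a name. Traces of E. coli DNA in reagents usually appear late, and the cutoff and valid blanks guard against them. The 23S target is shared by commensal and pathogenic strains, however, so 90% is unsurprising and says nothing about colibacillosis. That would need toxin and fimbrial gene testing with clinical findings.

We can therefore report that DNA of E. coli was detected in about 90% of submitted pigs, Lawsonia in 25%, Salmonella in 10% and B. hyodysenteriae in 5%. Rough 95% intervals are 86–93%, 20–30%, 7–14% and 3–8%, and wider if pigs cluster by farm. We should give the breakdown by specimen type and present these as detection frequencies in our submissions, without claiming that they are causes of disease or prevalences in pigs generally.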